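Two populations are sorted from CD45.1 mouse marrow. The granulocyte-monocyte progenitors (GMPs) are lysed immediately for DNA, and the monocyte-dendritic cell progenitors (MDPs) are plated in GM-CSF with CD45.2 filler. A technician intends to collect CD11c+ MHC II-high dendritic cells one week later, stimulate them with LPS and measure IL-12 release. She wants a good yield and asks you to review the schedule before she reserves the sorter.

Question 1. What is the usual approach, and what is its flaw?

The usual approach is to harvest GM-CSF cultures on days 6–9. Its flaw is that it suits only the faster progenitors. Dendritic cells grown from GMPs peak after the second week and are mainly CD32b-positive, so maximizing their yield takes a three-week culture.

Question 2. Does that flaw affect this experiment?

It does not. The sorted GMPs were lysed and never entered the wells. All the plated donor cells are MDPs, whose dendritic cell output peaks by about day 7. Any slow progenitors in the filler carry CD45.2, so their progeny will be excluded. Waiting three weeks would take her well past the donor peak.

Question 3. What should the technician do?

She should keep her schedule, replacing half the medium with fresh GM-CSF medium on day 3 or 4. On day 7, she should collect floating and loosely attached cells by gentle pipetting and sort live CD45.1+ CD11c+ MHC II-high cells. She can then stimulate them as planned.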